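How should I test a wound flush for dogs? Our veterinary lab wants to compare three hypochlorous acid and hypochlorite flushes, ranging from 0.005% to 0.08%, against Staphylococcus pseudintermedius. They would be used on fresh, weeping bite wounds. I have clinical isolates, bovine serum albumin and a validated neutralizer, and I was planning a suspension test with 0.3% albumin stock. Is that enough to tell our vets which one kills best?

Add peptides, or you may overrate these flushes by several logs. Wound fluid contains protein breakdown products that seem to use up chlorine more readily than intact albumin. Your weakest flush could look excellent with albumin and do nothing in exudate. Matching total protein with albumin and red cells can produce the opposite error.

1. Make sterile broth with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, at pH 7.2.
2. Suspend your isolates in it. This is the change that matters most, since standard diluent has only 1 g/L peptone.
3. Mix 1 mL of suspension with 1 mL of 3 g/L albumin, without red cells, and leave for two minutes.
4. Add 8 mL of flush. The tube now holds 2 g/L peptone and 0.3 g/L albumin.
5. Neutralize aliquots at 1, 5 and 15 minutes to distinguish delayed killing from lost activity. Plate them and calculate log reductions.
6. Include the standard clean and dirty loads to see which flushes are load-sensitive.

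The recipe has only narrow support as a stand-in for diluted acute human exudate, so check it for dogs if you can. Pool, centrifuge and sterile-filter canine wound fluid, keeping acute and chronic samples apart and noting any dilution during collection. Use 1 mL in place of the albumin, with cells in standard diluent.

Choose a flush that kills partially, because total kill or total failure conceals disagreement. For each pair, calculate d = artificial-load log reduction − exudate log reduction, and plot d against the pair's mean. Report mean d, its confidence interval and the limits of agreement (mean ± 1.96 standard deviations). A positive mean means the recipe flatters the flush, and a wide interval covering zero does not establish equivalence.

Don't extend your conclusions to undiluted exudate, bleeding bites or biofilms.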